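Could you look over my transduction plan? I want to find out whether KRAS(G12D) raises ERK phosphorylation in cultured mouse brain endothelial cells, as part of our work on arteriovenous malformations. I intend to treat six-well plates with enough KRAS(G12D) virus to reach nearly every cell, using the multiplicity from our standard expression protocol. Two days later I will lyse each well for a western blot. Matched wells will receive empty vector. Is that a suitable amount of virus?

Yes, it is. The amount of KRAS vector becomes a trap when you want to start a few lesions in an animal that has to stay alive. In newborn mice, a dose intended for widespread expression is lethal, and even a sixtieth of it crowds the brain with malformations.

Your endpoint is a whole-well lysate at two days, with no lesion count or animal survival to protect. A blot averages over all the cells, so you need expression to be as uniform as possible. With sparse transduction, untransduced cells would dilute the signal you are looking for.

Plate the wells at equal density and give the two vectors at the same multiplicity. Confirm coverage in a parallel well by staining or with a reporter, and check that the monolayers look healthy. Keep serum conditions identical, lyse on ice with protease and phosphatase inhibitors, and probe for mutant KRAS, phospho-ERK and total ERK. Compare the ratio of phosphorylated to total ERK across independent cultures.

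Go ahead at your standard multiplicity and harvest on day two.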